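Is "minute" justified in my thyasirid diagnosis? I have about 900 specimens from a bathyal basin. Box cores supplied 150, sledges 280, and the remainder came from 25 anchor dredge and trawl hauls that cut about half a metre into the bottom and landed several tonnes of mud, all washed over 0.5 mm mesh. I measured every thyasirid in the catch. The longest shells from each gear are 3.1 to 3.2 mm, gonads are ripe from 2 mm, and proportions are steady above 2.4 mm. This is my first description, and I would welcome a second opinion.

A collection's maximum length reflects both how big the animals grow and which animals the gear can catch. Sledges skim the surface, and box cores cover little ground and are often only partly sieved. When those are the only sources, big individuals that are deeply buried, scarce or clustered can be missed at every station. Ripe gonads do not settle the matter, since growth can continue after maturity.

You, however, have 25 hauls that dug deeply and brought up tonnes of mud. That is the material in which larger shells would be expected to appear, and it gives the same upper limit as your other gear. Because you measured every thyasirid, no bigger ones are waiting in a jar under another name. The steady proportions also support treating the outline as final.

So yes, use the word and write an ordinary diagnosis: "Shell minute, to 3.2 mm; gonads ripe from 2 mm." Describe adult form from the largest specimens, and list the gear, penetration and mesh in your methods so that readers can see the support.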